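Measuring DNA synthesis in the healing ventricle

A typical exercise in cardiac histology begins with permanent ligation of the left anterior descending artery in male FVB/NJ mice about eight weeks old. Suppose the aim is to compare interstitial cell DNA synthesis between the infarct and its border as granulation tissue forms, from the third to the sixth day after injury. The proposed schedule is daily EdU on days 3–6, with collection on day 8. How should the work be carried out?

A labeling schedule should cover the cells and period under investigation, because EdU marks only DNA made shortly after each dose. In this mouse model, first-week injections are a poor way to measure the peak cardiomyocyte response. That peak comes around days 12–15, and early labeling captures roughly a tenth as much or less. The present exercise concerns interstitial cells on days 3–6. The timing of the muscle cells' response has no bearing on that choice, and the proposed schedule is correct.

Begin by recording surgery as day 0. Inject 200 µg of EdU intraperitoneally at the same hour on days 3, 4, 5 and 6. Collect the hearts on day 8, fix them under identical conditions, and cut transverse sections at several levels below the ligature.

Next, detect EdU and counterstain all nuclei. A Tnnt2 intronic RNAscope probe identifies the cardiomyocyte nuclei, which can then be excluded. The remaining population is mixed, so add suitable markers if fibroblasts, endothelial cells and leukocytes are to be reported individually. Labeled interstitial nuclei should be easy to find in a healing infarct. Their complete absence calls for a check of delivery and staining.

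Define the infarct and border zones by the same rules in every heart, and select fields without viewing the EdU channel. In each zone, divide labeled interstitial nuclei by all interstitial nuclei. Each mouse then supplies a pair of values for the comparison.

Describe the outcome as interstitial labeling from DNA synthesis on days 3–6. Cardiomyocyte nuclei in the same sections will rarely be positive, which is expected at this stage and says nothing about their later activity.

Moving the injections to the second week would miss the very period that the exercise is meant to describe. Proceed with dosing on days 3–6 and collection on day 8.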